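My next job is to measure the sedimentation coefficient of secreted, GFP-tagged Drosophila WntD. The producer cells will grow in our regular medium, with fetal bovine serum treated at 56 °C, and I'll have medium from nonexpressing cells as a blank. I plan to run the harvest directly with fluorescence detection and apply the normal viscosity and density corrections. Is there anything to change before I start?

Serum treatment would matter if I wanted afamin-bound GFP-Wnt3a from L cells, where preheating reduces the carrier complex and leaves mainly large assemblies. My protein, however, is WntD. It carries no lipid and stays monomeric whether or not afamin is depleted, so the amount of functional afamin in our serum has no bearing on this measurement. I have no reason to order different serum or add a carrier. I'll condition the regular medium, run it with the planned blank, and report the corrected sedimentation coefficient.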